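## An interaction trap built with wild-type ubiquitin can yield almost no hits

A ubiquitin-activated interaction trap (UBAIT) uses ubiquitin fused to a bait protein to capture partners covalently. Building it with wild-type ubiquitin can cost you essentially every hit, even when the same design works for a close relative.

In human U2OS cells, HSC70 fused to wild-type ubiquitin yields almost no significant partners. With K48R ubiquitin, in which arginine replaces lysine 48, it yields hundreds to over a thousand. Yet HSP70, which is 85% identical, yields hundreds with K48R and shows no such collapse with wild-type ubiquitin.

Be alert whenever you inherit a fusion with lysine 48 intact or swap a new bait into one. Copying a working HSP70 design for HSC70 can waste a whole mass spectrometry experiment, or make a construct problem look like a difference in chaperone specificity.

## Why lysine 48 might matter

A possible explanation is that lysine 48 seeds ubiquitin chains that send HSC70 and its trapped partners to the proteasome. Alternatively, the wild-type fusion could express or conjugate poorly for unrelated reasons. Why HSP70 is spared is unknown.

## Build HSC70 traps with K48R

Use K48R ubiquitin for HSC70, and rebuild any wild-type version before collecting samples. Put the same mutation in the matched nonconjugating control, which lacks ubiquitin's last two glycines (ΔGG). Do not read a nearly empty list from a wild-type fusion as evidence that HSC70 has few partners.

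K48R also works for HSP70, so it is a workable common design when comparing the two, although it brings HSP70 no detectable gain in partner count.

## Other baits and cell types

The failure is established for HSC70 in one cell line. Elsewhere, treat wild-type ubiquitin as an open risk, and do not rely on a relative's success.

Before a full mass spectrometry experiment, express your bait with K48R and wild-type ubiquitin side by side, each with its ΔGG control. Blot for bait level and the ladder of conjugates, and look for known partners in a pilot purification.

For HSC70, build with K48R. For a new bait, try K48R first, and keep an existing wild-type construct only if it enriches known partners over its ΔGG control about as well as the K48R version does.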